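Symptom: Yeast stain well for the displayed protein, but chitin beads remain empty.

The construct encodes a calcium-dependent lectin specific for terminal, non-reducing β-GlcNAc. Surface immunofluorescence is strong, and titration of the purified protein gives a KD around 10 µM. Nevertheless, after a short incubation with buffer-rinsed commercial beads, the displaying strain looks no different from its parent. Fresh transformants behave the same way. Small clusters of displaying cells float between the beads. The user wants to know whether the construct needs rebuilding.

Likely cause: The beads may offer too few accessible chain ends. This lectin cannot grip the middle of a chain, and each chain's single non-reducing end may be buried in crystalline chitin. A cell needs several bonds at its contact site to survive washing. Before rebuilding anything, create more ends by partial chitinase digestion.

1. Wash the storage liquid from the beads. Save an undigested portion as the comparison.
2. Treat the rest with an endo- and exochitinase mixture, such as one from Trichoderma viride. As an unvalidated first attempt, use 0.1–1 mg/mL at pH 6 and 25 °C, taking samples at 15, 60 and 240 minutes.
3. Wash every sample thoroughly. Released GlcNAc and diacetylchitobiose compete at micromolar levels.
4. Fluorescently stain both strains and suspend them in binding medium with 10 mM CaCl₂. Mix cells and beads 3:1, testing each strain on digested and undigested beads.
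5. Dilute 200 µL of mixture with 1 mL of medium, invert, and leave for two minutes. Invert again, give the beads ten seconds to sink, and discard the supernatant. Perform this wash a second time.
6. Examine about ten comparable fields per condition and compute attached/(attached + free). This fraction omits cells already washed away.
7. Select the mildest digestion that leaves beads intact and clearly distinguishes the strains. Check specificity by competition with free GlcNAc.
8. Do not count clustering as adhesion, since the lectin may be binding the yeast's own wall chitin. In a separate aliquot, 25 mM EDTA should disperse calcium-dependent clusters.

Interpretation: If only displaying cells on digested beads attach strongly, the construct works. The change can be nearly all or nothing. Support for this remedy is limited to brief incubations with one lectin and one bead source, and end exposure was not measured directly, so rely on your own four-way comparison.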